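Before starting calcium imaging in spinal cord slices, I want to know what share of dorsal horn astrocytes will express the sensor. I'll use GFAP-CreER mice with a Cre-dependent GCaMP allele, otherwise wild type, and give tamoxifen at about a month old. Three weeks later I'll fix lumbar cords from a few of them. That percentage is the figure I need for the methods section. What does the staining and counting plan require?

I should first ask whether cells outside the astrocyte population could affect this answer. They would matter if I were knocking out a new combination of tumor suppressors. One GFAP-CreER line is active in occasional endothelial cells of the skin, enough to give angiosarcoma once Pten, Trp53 and Ptpn12 are all gone. For a cross like that I would stain for CD31 and search the vessels.

Here Cre just turns on a sensor in otherwise normal mice, and I only want the proportion of astrocytes expressing it. Recombination in a skin vessel couldn't change that proportion. Glial markers are enough.

First, I'll induce the counting animals exactly as I will the imaging animals, drawing from more than one litter. I'll add an uninduced control to see any expression without tamoxifen, and a Cre-negative control to set the staining threshold.

Second, I'll perfuse at the three-week point, postfix and cryoprotect the cords, and cut transverse sections. I'll take them at regular intervals through the segments I intend to image.

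Third, I'll stain with anti-GFP, since GCaMP can be dim after fixation, together with S100β for astrocyte cell bodies and DAPI for nuclei.

Fourth, I'll outline the dorsal horn and place fields without looking at the sensor channel, so bright patches don't attract me. I'll acquire confocal stacks at fixed settings.

Fifth, I'll mark S100β-positive cells with astrocyte morphology and a nucleus inside the counting frame. Only then will I reveal GFP and score each cell body.

Finally, I'll divide GFP-positive astrocytes by all astrocytes counted in each mouse and multiply by 100. I'll report the mean and spread across mice, naming the marker used. I'll order those two antibodies and go ahead with the ordinary count.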